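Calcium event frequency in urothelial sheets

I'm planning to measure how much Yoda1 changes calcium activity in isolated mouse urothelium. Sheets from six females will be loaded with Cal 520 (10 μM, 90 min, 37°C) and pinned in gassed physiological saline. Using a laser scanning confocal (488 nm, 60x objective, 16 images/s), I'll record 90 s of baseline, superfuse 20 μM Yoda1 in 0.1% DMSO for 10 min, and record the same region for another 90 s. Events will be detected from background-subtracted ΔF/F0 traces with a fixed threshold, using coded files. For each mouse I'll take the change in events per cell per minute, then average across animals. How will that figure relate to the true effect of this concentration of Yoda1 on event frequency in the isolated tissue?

Your second recording differs from the first in solvent, light exposure and elapsed time as well as Yoda1, so it is worth sizing those up. To mislead you, they would have to shift event frequency by a sizeable fraction of the drug response. DMSO at 0.1% is usually well tolerated, and ten minutes is short for equilibrated tissue in gassed saline. Imaging totals only three minutes, and Cal 520 is bright and well retained, so modest laser power should cause little damage. Against a strong dose of a Piezo1 agonist in tissue that expresses the channel, these effects are probably small.

The other consideration is whether Yoda1 raises resting calcium enough to hide events. A higher F0 shrinks ΔF/F0, and overlapping transients can merge, both of which would cause undercounting. That matters if many events sit near threshold or cells remain on a high plateau. Moderate elevation should leave clear transients countable, and your raw traces will show whether they still return towards baseline between events.

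I would expect your figure to be a reasonable estimate of the true effect, most likely an increase in events per cell per minute, measured after ten minutes of exposure rather than at the initial peak. Keep the same cells and acquisition settings for both recordings, and compare their raw resting fluorescence. A vehicle-only run would put a number on any drift, but I would not expect it to change the conclusion.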